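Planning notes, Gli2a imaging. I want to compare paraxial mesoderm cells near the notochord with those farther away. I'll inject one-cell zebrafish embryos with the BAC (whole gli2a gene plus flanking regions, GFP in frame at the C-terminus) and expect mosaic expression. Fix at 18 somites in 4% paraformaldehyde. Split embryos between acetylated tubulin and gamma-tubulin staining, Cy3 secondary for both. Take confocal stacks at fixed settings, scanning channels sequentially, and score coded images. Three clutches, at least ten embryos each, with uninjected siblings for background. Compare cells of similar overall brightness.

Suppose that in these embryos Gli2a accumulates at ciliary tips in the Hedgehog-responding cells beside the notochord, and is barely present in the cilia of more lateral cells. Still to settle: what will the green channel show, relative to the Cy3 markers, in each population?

Let's follow a Gli2a-GFP molecule. It is made from the gene's own regulatory sequences in a cell that inherited the BAC, and by 18 somites, roughly 18 hours in, there has been ample time for a fluorescent pool to mature. Beside the notochord, the cell is receiving Hedgehog, and full-length protein travels up the cilium and gathers at the tip. Farther out, more of it is processed into repressor.

That processing removes the C-terminus and our GFP with it, so could the tag mislead us? It means we cannot see the repressor or equate green with total Gli2a. But the form accumulating at tips is full-length and keeps its tag, and lateral cilia hold little Gli2a to begin with, so the contrast survives.

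Next, our cell might have inherited many BAC copies, pushing protein into cilia regardless of signal. To erase the difference, that would have to affect most of the lateral cells we score. Native regulation and comparing cells of similar brightness make this unlikely, and keep nonexpressing cells from being counted as negatives.

Finally, does the molecule move before we see it? The embryo stays intact, with its Hedgehog source in place, until it meets fixative. Paraformaldehyde begins arresting transport within minutes in tissue this small, so wholesale emptying of the tips is unlikely, and GFP generally remains fluorescent afterwards.

So in expressing cells beside the notochord, we expect a green dot at one end of the Cy3-labelled acetylated tubulin shaft, sometimes just beyond its visible end. In the gamma-tubulin embryos, the dot should sit apart from the Cy3 basal body by about a cilium's length, roughly one to a few micrometres, which identifies that end as the tip. Lateral expressing cells should show both Cy3 markers normally, with faint or no green at their ciliary tips, although diffuse cytoplasmic or nuclear green may remain.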